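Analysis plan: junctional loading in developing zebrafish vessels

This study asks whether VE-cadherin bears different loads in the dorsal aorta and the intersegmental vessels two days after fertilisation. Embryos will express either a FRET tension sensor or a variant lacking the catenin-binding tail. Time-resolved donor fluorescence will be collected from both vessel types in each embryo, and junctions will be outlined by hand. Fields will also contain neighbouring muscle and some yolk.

Compare vessels within the full-length sensor, with embryos as replicates, and accept the tailless variant as a baseline only if these conditions are met:

1. It localises to junctions as the sensor does, which tailless VE-cadherin often fails to do.
2. Its lifetime is consistent between vessel types. A shift in both constructs will be investigated as an artefact.
3. Its mean lifetime lies below the sensor's, while an added donor-only construct reads longest.
4. Rho-kinase inhibition, relative to vehicle, shortens the sensor's lifetime towards it. A partial shift is sufficient.

The expected order is the usual one in embryos, but automatic subtraction is unsafe because nesprin-2G and NEMP1 controls can exceed their sensors in mice. That exception rests on little evidence and supplies no correction for fish. A reversal here will not be taken as proof of compression.

Each field's summed decay will be fitted with two exponentials, convolved with the instrument response, by Poisson maximum likelihood. Where supported, the fast term will be treated as probable autofluorescence and its lifetime held constant in junction fits. Only the slower lifetime will be analysed, since averaging could make vessels near yolk appear relaxed.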